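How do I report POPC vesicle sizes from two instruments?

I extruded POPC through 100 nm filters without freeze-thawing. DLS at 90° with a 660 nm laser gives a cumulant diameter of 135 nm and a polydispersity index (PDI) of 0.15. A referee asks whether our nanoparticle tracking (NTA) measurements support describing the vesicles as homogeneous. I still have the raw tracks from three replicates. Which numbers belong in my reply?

Most people would first convert NTA to intensity weighting using d⁴[sin(qd/2)/(qd/2)]², with diameter d and scattering vector q. Unfortunately, that tends to undershoot the PDI by roughly 40% while bringing the means no closer overall. You might get about 0.09 and wrongly tell the referee that you meet the 0.1 criterion. The likely culprit is that this factor plays down the distribution's tails.

Send the unconverted, number-weighted values instead. Run an iterative maximum-likelihood estimate on each replicate, starting from a level distribution, until chi-squared between actual and predicted mean squared displacement histograms changes by less than 1%. Avoid forcing a lognormal, which usually narrows the answer.

With pᵢ as the fraction of vesicles at diameter dᵢ, quote the mean m = Σpᵢdᵢ and relative variance Σpᵢ(dᵢ − m)²/m² alongside DLS, identifying how each is weighted. As a rule of thumb, about 110–135 nm and 0.10–0.20 would be consistent with your readings. If that is what you find, replace "homogeneous" with "moderately polydisperse", bearing in mind that neither technique guarantees the true width.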